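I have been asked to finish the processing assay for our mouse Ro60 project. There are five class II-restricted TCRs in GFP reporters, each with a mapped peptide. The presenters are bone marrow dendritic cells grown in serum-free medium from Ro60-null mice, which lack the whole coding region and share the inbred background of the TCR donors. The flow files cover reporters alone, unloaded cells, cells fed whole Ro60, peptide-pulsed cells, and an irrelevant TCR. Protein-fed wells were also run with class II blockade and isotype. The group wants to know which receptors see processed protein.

I will compare protein-fed wells with unloaded wells and call responders in the ordinary way.

That comparison can mislead when dendritic cells make the antigen themselves. They may then display the epitope before anything is added, so a real autoreactive receptor starts high and barely rises. With wild-type presenters and Ro60, I would want blockade on unloaded cells and a quieter presenter for comparison. These mice have no Ro60 coding sequence, however, so their dendritic cells have no copy to display. The unloaded wells are a fair baseline, and I need no extra arms.

For each reporter, I will subtract the unloaded percentage of GFP-positive cells from the protein-fed percentage. Replicate scatter and the irrelevant TCR will set the cutoff. A rise that clears it, and falls with class II blockade but not with isotype, counts as recognition of processed Ro60. If a reporter has a low baseline and answers only to peptide, I will record likely poor processing, provided the same protein batch activates another reporter. The existing files are enough to write this up.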